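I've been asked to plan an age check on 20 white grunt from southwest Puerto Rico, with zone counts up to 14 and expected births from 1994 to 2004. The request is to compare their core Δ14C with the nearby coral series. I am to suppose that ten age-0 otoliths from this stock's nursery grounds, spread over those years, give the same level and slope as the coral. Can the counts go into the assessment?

My first thought is about when a coral misleads. If its line runs above what the fish lay down, each core matches a date later than its real one and the ages shrink, by around two years for 5‰. A neat fit to the coral's own points is no protection. The way to find out is to set local otoliths of known date against it.

Those ten juveniles already do that. They come from this stock's nursery and cover the right years. Age error is roughly −(coral − juvenile Δ14C) / |slope|, and equal levels make the numerator zero. Equal slopes mean that no gap opens toward either end of the period. Matching this coral adds no bias, and I have no reason to mill adult edges or pay for a new curve.

So the job is the routine one.

First, I'll fix the zone counts before any core results arrive, so that the chemistry can't influence them.

Second, I'll mill the 20 cores, note how much growth time each contains, and have their Δ14C measured.

Third, I'll give each a date by subtracting its count from the capture year, then adding the spawning time as a fraction of a year and half the time in the core.

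Fourth, I'll plot the values at those dates over the coral regression and its 95% prediction interval, and add up the squared residuals.

Fifth, I'll redo that sum with every age raised by one, two and three years, and then lowered by the same amounts. The counts are supported if leaving them alone fits best. Should a one-year shift come a very close second, I'll say that an error of that size isn't excluded. If a shifted set clearly wins, I'll go back to the sections.

I'm going ahead with the coral as requested, and I'll pass the counts to the assessment if the minimum falls at zero.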